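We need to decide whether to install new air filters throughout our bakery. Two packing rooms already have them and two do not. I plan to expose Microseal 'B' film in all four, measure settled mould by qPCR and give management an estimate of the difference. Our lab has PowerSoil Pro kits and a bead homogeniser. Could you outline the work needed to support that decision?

The obvious preparation is to release the spores with acetone or ethanol and extract the evaporated wash, but it can wipe out the signal. All four rooms would then look equally clean, whatever the filters do.

Homogenise the film along with its catch. Your adhesive withstands beating, so recovery should resemble that of spores pipetted in directly.

1. Take several 3 × 1 cm cuttings per film, folding each gently so that only the edges stick.
2. Put each in a bead tube with 800 µL of lysis buffer.
3. Beat three times for 45 seconds at 4.5 m/s, with 15-second gaps, and cool on ice. Do this twice.
4. Purify, elute in about 36 µL and quantify against standards.

Validation is still sparse, so confirm recovery by comparing spores dried overnight on film with equal aliquots lacking film, and include blanks. Indoor catches may be around a tenth of outdoor ones, so collect pilot films weekly to choose an exposure time.

Then compare copies per square centimetre over equal exposures. With only two rooms per group, present the difference as provisional.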